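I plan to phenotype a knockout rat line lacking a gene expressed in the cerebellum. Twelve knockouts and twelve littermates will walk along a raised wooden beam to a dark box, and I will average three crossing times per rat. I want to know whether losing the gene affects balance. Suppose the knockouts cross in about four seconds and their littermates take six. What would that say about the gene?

A quick write-up would say that deleting the gene improves balance, and it could have the ranking backward. Impaired animals can finish first. BACHD and young N171-82Q mice, both Huntington's models, can cross a beam sooner than healthy littermates while falling earlier from a rotarod. Results differ between labs even in those mice, so for my rats this is a risk to check on my own beam, at the age I intend to use.

First, I'll film every crossing with the paws in view. Someone who doesn't know the genotypes will score total time, pauses, foot slips, slides and falls. I'll use two-sided tests, since a deficit could move the time either way.

Next, I'll run the same rats on a rotarod. This independent measure matters because slip counts can look normal in impaired animals, whereas the fast-finishing mice still fall early from the rod.

Then I'll read the measures together. If the knockouts are quicker but make more errors or fall sooner, crossing time alone is misleading here. If times match but errors rise, the stopwatch is missing a deficit. If the knockouts turn out slower, even after I subtract pauses, I can reasonably read that as impairment.

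Should they be quicker, I'll redo the analysis twice, once dropping trials with slides and once subtracting pauses from all trials. A gap that disappears in the first analysis points to sliding. One that disappears in the second means that the littermates stop more. Anxious knockouts might be hurrying to shelter, but that subtraction wouldn't establish it.

For now, four seconds against six would mean only that the knockouts arrive sooner. I'll call it better balance only if their errors and rotarod performance support that too.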